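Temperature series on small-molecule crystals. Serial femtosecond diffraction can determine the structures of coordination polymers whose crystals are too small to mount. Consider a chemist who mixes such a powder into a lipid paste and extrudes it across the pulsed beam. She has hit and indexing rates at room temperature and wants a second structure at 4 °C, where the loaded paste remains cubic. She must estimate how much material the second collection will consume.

The mean number of crystals per shot is proportional to the thickness the beam crosses. Cooling can stiffen cubic phase into a broader stream that forms lumps rather than detaching under the pulses, so nozzle bore is a poor guide. Hits may about double, outweighing the indexing lost to overlaps.

To plan, average dozens of diameters during exposure at each temperature and take the cold-to-warm ratio r. A warm hit fraction H becomes approximately 1 − (1 − H)^r. Since the behaviour is not established across materials, base the final quantity on indexed frames per shot in a brief cold test.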